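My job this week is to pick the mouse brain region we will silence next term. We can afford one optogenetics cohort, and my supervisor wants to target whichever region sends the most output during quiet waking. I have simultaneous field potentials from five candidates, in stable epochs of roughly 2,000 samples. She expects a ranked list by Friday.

The ranking depends on the outgoing edges being real. Counting significant partial directed coherence (PDC) links would be quick, but a few nonlinear couplings can generate false edges all over the graph that survive phase-randomised testing. We could spend the cohort on an imaginary hub.

I'll still calculate PDC, with order set by the Bayesian information criterion and at least 100 surrogates. Alongside it goes partial mutual information on mixed embedding (PMIME), which selects informative lagged variables for each target until further gains are insignificant. With I denoting mutual information, each driver scores I(future; its selected lags | other selected lags)/I(future; all selected lags). Anything above zero is an edge.

Should PDC look crowded and very different, I'll shelve its whole ranking. Before adopting PMIME's, I must consider whether influence is restricted to a band such as theta, where PMIME can fail. If it is nonlinear as well, I can't name a winner.

Support for this approach is thin and inconsistent. I'll simulate about 100 matched datasets each with linear, quadratic and band-limited coupling, checking that absent edges appear at roughly my significance level or less.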